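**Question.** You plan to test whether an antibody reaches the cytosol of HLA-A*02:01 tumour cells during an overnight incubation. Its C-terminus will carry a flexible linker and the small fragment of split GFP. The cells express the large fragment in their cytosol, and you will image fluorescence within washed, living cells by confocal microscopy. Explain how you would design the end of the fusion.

**Model answer.** A terminal peptide is being used as evidence of entry, so we must ask whether it could give its signal from outside. If so, attachment would be counted as delivery.

That happens with MHC-I epitopes. An antibody ending in pp65 480–503 loads surface MHC-I directly, and needs a processable native tail, as in 480–516, to report the cytosol faithfully.

The shortcut requires a signal-forming partner on the cell surface, however, and this assay has none. The cells' HLA contributes nothing to fluorescence. The small fragment is dark until it meets the large one across the membrane, so antibody on the surface or in endosomes goes uncounted.

I would therefore use the ordinary design: antibody, linker, small fragment and stop codon, with no added tail.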